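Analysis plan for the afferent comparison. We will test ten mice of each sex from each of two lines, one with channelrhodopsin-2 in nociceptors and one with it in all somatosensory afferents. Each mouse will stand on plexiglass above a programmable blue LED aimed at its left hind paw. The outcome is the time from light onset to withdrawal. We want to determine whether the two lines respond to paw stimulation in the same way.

Each mouse will receive both 100 ms pulses and seven 15 s ramps, with the light ending at withdrawal. Pulses alone would mislead, because these lines differ only modestly under them. Under ramps, nociceptor mice withdraw early and consistently, while all-afferent mice withdraw much later on some trials. That spread lies mostly within animals, so average latency hides it. For each waveform, we will plot cumulative latency distributions and calculate every mouse's median latency and coefficient of variation (standard deviation divided by mean). We will compare the lines on both measures, with the mouse as the unit.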